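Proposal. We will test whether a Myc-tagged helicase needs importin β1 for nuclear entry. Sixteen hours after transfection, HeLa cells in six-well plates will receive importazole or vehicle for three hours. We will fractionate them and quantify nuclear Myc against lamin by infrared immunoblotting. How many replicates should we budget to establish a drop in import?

Review. Your endpoint relies on cells maintaining a protein's supply during a broad perturbation. When a treatment weakens the source of a signal, the process being reported seems to weaken too. Some DNA-packaging polymers, for instance, dim the dye used to detect exposed DNA, making packaging look more complete.

Here the vulnerable source is plasmid expression. Importazole can lower transiently expressed protein within three hours, so even the cytosolic band may fade during a real block. Nuclear signal alone would then exaggerate the defect, however many replicates you ran.

Budget at least three independent experiments, each including a non-nuclear Myc protein with the same promoter, with and without drug. Quantify cytosolic Myc against GAPDH as well. Claim import dependence only if the helicase consistently loses proportionally more nuclear than cytosolic signal, without similar nuclear loss in the control. Reports of the decline conflict, and your control may not follow the helicase, so reserve lanes for treated and untreated whole lysates of both.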